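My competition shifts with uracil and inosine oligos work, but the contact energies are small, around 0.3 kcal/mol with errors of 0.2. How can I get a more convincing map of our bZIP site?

Measure modified and reference sites in the same tube, since 0.3 kcal/mol is only 1.7-fold and easily lost between separate titrations.

- Label the duplexes with different dyes, equilibrate with limiting protein, and quantify bound and free bands for each. Dividing their bound/free ratios gives relative affinity, with protein activity canceling out.
- Run six independent reactions, swapping dyes in half, and aim for standard errors near 0.05 kcal/mol. Include reference against itself to measure bias.
- If the site is symmetric, substitute both half-sites together, which should give about 0.6 kcal/mol if additive.

Prioritize uracil, since bZIPs read the major groove, which replacing G with inosine leaves essentially unchanged. Confirm key methyl contacts by showing that mutating the partner residue removes the penalty, and report unresolved positions as upper bounds. If an expected contact still looks weak, the uracil complex might be rearranging to compensate, so compare C:G with 5-methyl-C:G there and check free and bound DNase I footprints.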